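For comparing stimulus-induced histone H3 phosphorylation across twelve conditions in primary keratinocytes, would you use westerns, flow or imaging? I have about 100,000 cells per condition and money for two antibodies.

I'd use imaging, because it needs few cells and lets you exclude mitotic cells, which swamp westerns.

1. Buy a phospho-Ser10 antibody validated for immunofluorescence and tolerant of Lys9/Lys14 acetylation, plus a fluorescent secondary. If you have secondaries, add phospho-Ser28. Lys9 dimethylation can also hide induced Ser10 phosphorylation. That may not apply in keratinocytes, but check the supplier's peptide data and prefer a clone that also binds H3K9me2S10ph.

2. Seed triplicate wells at 10,000 cells each in a 96-well imaging plate. Withdraw EGF and pituitary extract overnight.

3. Include unstimulated, secondary-only and anisomycin controls (50 ng/mL, 30 minutes).

4. Fix in 4% formaldehyde for 10 minutes, permeabilize with 0.2% Triton and stain, including DAPI.

5. Set exposure on anisomycin-treated interphase nuclei, then measure 1,000 nuclei per well, excluding mitotic and speckled G2 cells.

Repeat across three donors. Flow is the fallback without automated imaging, but detachment costs cells and can disturb signaling.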